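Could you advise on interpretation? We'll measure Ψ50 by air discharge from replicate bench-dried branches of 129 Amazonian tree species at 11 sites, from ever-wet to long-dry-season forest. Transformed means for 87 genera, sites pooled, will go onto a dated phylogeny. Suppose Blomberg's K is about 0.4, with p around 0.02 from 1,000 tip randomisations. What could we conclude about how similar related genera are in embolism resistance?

I start from what K responds to, which is how differences among genus means line up with branch lengths. Brownian evolution gives an expected value of 1. If relatedness told me nothing, the observed K would sit among the shuffled values, which need not be near zero. Here only about 20 of 1,000 shuffles do as well.

Could climate supply that pattern? Dry-forest genera may well be more resistant, but this only mimics phylogenetic signal if the genera sampled there are also close relatives. Amazonian sites generally hold many distantly related lineages, and the large families span wet and seasonal forests. A site effect should therefore mostly scatter values across the tree, making relatives look less alike. To generate the result, whole clades would have to be largely confined to one end of your gradient, which seems unlikely with 87 genera from 11 sites. Repeating the test on site-adjusted values would check this, though it would also remove some inherited differences that determine where trees can live.

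I also consider the measurement, since air discharge tracks gas drawn from the branch as a proxy for embolism. Inherited vessel anatomy could bias it similarly in relatives, but that bias would have to rival the real differences between clades, and nothing here suggests it does. The more certain error is noise from curve fitting and from representing most genera by one or two species. That tends to lower K and hide signal.

I would conclude that embolism resistance shows a modest but statistically detectable phylogenetic signal. Related genera are somewhat more alike than randomly chosen ones, but considerably less alike than Brownian evolution predicts, so close relatives can still differ substantially. The value does not mean that ancestry explains 40% of the variation, nor does it establish strong evolutionary constraint, and relatedness alone would give only a loose prediction for an unmeasured genus.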